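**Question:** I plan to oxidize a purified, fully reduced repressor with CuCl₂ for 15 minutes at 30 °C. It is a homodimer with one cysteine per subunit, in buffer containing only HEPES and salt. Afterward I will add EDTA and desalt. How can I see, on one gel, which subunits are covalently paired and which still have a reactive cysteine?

**Best answer:** The usual worry with thiol labeling is that leftover reductant will consume the label, but your buffer contains none.

A subtler issue is that a chemical label can alter the species it is meant to count. That requires a susceptible bond. After polysulfide treatment, subunits can be joined by what is probably a chain of sulfurs, and maleimide-PEG labeling can turn a wholly dimeric sample into monomers with DTT-removable PEG. Only an unlabeled aliquot then shows the earlier form.

Your mixture has no sulfur donor, however. Copper oxidation gives ordinary disulfide dimers, which survive this label.

So use the standard gel shift. Add 1–5 mM maleimide-PEG and run non-reducing SDS-PAGE without boiling. Read the dimer band as paired subunits and the PEG-shifted monomer as subunits with a reactive cysteine, directly from the labeled lane.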